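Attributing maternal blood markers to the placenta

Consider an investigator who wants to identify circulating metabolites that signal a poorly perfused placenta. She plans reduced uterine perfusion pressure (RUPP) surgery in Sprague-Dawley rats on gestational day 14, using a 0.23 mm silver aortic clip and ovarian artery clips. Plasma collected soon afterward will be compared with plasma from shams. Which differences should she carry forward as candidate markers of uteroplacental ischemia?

Leave the aorta unclipped, and place clips with 0.10 mm gaps on both uterine and both ovarian arteries. This selective operation preserves aortic flow while raising blood pressure about as much as conventional RUPP. Give shams the same dissection, with clips on fat, and sample both groups at matching times.

The reason lies in what else the aorta supplies. Although RUPP is associated with a flow reduction of 35–40%, the planned clip cuts downstream aortic flow by about 85% in the first minutes. That restriction reaches the hindquarters along with the uterus. A plasma metabolite that differs from sham values could therefore come from ischemic leg muscle, and the original comparison cannot tell the sources apart.

Selective clipping is no milder for the pregnancy. Either operation reduces litter size by more than half, and neither guarantees proteinuria or fetal growth restriction. Plan animal numbers accordingly, and measure those outcomes if the markers are to be related to them.

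Draw the candidate list from the comparison of selectively clipped dams with their shams.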